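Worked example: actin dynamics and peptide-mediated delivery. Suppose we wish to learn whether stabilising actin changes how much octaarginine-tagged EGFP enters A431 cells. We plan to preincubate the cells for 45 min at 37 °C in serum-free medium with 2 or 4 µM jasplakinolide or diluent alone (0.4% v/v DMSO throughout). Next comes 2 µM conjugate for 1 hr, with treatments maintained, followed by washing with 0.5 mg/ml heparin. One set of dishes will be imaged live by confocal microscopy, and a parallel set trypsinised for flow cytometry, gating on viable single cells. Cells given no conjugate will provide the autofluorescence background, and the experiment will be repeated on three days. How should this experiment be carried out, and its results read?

DMSO can alter membranes, but 0.4% for under two hours is usually well tolerated, and every dish gets the same amount. It would need to interact strongly with jasplakinolide to distort the comparison, which is unlikely. Serum withdrawal is similarly matched.

Jasplakinolide also makes cells retract and bleb, so surface folds could shelter bound conjugate and resemble vesicles. Heparin competes off much of this material, and trypsin additionally cleaves the arginine tag and surface proteins that hold it. A residue would have to survive both treatments to mislead flow cytometry, making that your stronger quantitative readout. Washing and gating could preferentially remove drug-affected cells, but this matters only with substantial losses, which cell counts and viability will reveal.

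Finally, EGFP dims in acidic endosomes, so altered trafficking could change brightness. Over one hour this is a reasonable qualification, though unlikely to explain a large change accompanied by matching changes in vesicle number.

Go ahead as planned. Keep washing and trypsinisation times identical, then hold the flow samples cold and analyse promptly. Image live at fixed settings, taking stacks because cell shape will change. Subtract autofluorescence from each median and express it relative to that day's DMSO control, recording recovery and viability. A consistent fall, with fewer internal puncta, means that stabilising actin reduces uptake; a rise with more internal signal means enhancement. Similar values at both doses may simply reflect saturation. This measures cellular accumulation, including endosomal material, and does not establish cytosolic delivery.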